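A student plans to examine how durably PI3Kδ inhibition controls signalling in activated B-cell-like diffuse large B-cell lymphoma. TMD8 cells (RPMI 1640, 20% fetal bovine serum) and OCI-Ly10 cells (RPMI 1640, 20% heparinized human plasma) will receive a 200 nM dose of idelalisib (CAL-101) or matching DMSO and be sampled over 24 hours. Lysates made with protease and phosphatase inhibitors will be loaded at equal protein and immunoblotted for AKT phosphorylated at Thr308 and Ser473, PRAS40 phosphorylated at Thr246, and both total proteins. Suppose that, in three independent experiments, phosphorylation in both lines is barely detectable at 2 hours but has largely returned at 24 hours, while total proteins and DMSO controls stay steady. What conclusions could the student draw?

Let's start with what could bring the bands back without the cells adapting. We have serum in one culture and heparinized plasma in the other, and both contain proteins that bind idelalisib. But binding equilibrates quickly, so it was already in force at 2 hours, when the free drug was enough to suppress signalling. Growth factors in those supplements, and any effect of heparin on them, are also present in the steady DMSO controls. And since both lines rebound, we can't blame something peculiar to plasma or heparin.

Next we ask whether the drug disappears into the plastic, the medium or the cells. To go from barely detectable to largely restored phosphorylation, we would probably need to lose most of it, roughly 80 to 90% or more. Idelalisib is reasonably stable, its clearance depends mainly on hepatic aldehyde oxidase and CYP3A, and protein in the medium buffers losses to plastic. That much depletion in a day is unlikely, though adding 24-hour medium to fresh cells would check it directly.

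Could we be looking at a resistant minority left after the others died? That would require massive killing within one day, whereas idelalisib acts mostly cytostatically over that period. Steady totals and controls also argue against loading or lysis artefacts, and PRAS40 tells us that AKT activity has returned along with its phosphorylation.

So we can conclude that 200 nM idelalisib inhibits AKT signalling strongly but transiently in both lines, with substantial reactivation by 24 hours. Early signalling depends heavily on PI3Kδ, and the likeliest explanation for recovery is adaptive feedback. These blots don't identify the route or show that the cells survive treatment. To find the route, we could add fresh idelalisib or a PI3Kα-selective inhibitor for the last 2 hours and see which removes the recovered signal.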